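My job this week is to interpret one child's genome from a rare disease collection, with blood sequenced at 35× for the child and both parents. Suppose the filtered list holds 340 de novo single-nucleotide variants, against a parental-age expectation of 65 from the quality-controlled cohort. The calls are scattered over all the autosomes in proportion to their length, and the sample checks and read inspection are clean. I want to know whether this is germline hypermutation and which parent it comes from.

A hasty verdict of "too many to be real" would throw away what looks like a true case. I do know a way for blood trios to give hundreds of false calls. When most of a parent's blood cells lose the transmitted allele across a region, the child's inherited variants there look new, and they survive standard filtering.

Those calls are confined to the affected region, though, whether the loss is a deletion or a copy-neutral event. Mine are spread over every autosome in proportion to length. No regional loss in either parent could supply an excess of 275 distributed like that. Poor data would be the other reason to set the trio aside, and the samples and reads are clean.

So the usual reading applies, and I will keep the trio as a hypermutation case. I will phase the calls against nearby inherited variants to assign the parent of origin, use the child's allele fractions to distinguish germline from post-zygotic changes, and fit mutational signatures to all 340 calls.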